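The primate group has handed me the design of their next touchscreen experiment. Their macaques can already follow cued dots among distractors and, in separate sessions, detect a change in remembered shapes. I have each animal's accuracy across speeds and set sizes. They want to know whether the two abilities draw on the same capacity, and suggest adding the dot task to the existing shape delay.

I need the two tasks to span the same interval. With dots tucked into the delay, a monkey could favour tracking and let the shapes fade, leaving tracking looking independent even at matched difficulty.

I will present shapes and target cues together, show both probes together, and only afterwards signal which single judgement earns the reward, choosing at random. Each task gets compared with its solo baseline on identical displays. The evidence for this is limited and comes from humans, so I will check both costs in every animal.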